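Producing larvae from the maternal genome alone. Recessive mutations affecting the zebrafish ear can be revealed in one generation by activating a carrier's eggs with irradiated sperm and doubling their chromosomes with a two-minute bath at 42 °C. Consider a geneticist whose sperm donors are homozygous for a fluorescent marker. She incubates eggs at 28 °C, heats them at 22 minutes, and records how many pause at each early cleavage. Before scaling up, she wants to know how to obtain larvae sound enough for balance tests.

An embryo's ability to withstand heat changes within minutes during its first cell cycle, and successful doubling does not reveal it. Early and late shocks alike prevent the second centrosome duplication while DNA is copied. Even so, well over half of the embryos that pause and resume cleanly may be malformed or dead a day later. Counting pauses cannot identify the safest time.

At 28 °C, tolerance is low while the pronuclei approach each other, at 12–16 minutes. It is greatest at about 18 minutes, in the two minutes or so between fusion and first prophase. It drops as mitosis begins at 20–22 minutes and recovers partly near 24. The cause is unknown. The traditional starts of 13 and 22 minutes thus straddle the best moment, and 18 is the sensible default.

Because this timetable can drift by a couple of minutes, calibrate it. Synchronize eggs by in vitro fertilization, hold them at 28 °C, and carry them in mesh-bottomed tubes so that temperature changes are immediate. Preserve unshocked samples at two-minute intervals from 10 to 30 minutes, and identify the end of fusion by staining DNA, α-tubulin and γ-tubulin. Then divide several clutches among starts spaced two minutes apart around that stage, including the traditional times. A coarser series can miss the optimum altogether.

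Inspect at 35–45 and 50–60 minutes, saving embryos that trail controls by one division, whether they paused at one cell or two. Reject those with uneven cleavage or acellular patches. Assess form at one day and swim bladders at five to seven days, keeping each count:

Yield = (clean stalls / treated) × (normal / clean stalls) × (inflated / normal).

Finally, verify diploidy by finding 50 chromosomes in spreads, and maternal origin by the absence of the donor's marker.

Support for improved bladder inflation is limited, and neither more larvae per egg nor more adults is assured. Compare your own yields before scaling up, and do not assume that this timing applies to pressure shocks or other species.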